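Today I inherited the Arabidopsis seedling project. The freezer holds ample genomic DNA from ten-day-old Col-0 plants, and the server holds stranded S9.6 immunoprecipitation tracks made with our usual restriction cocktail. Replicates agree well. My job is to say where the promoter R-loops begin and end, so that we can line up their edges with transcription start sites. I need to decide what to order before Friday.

The edge of a peak records where the DNA was cut. Our tracks therefore mostly give me restriction sites, and I need an enzyme that cuts at the R-loop junction and leaves a hybrid I can still capture.

My first thought is S1, since it cuts readily opposite nicks. But it can misplace boundaries and weaken enrichment at real peaks, and I cannot count on a short digest to fix that. It may attack the hybrid, though that is unproven, and other conditions might suit it. I will order mung bean nuclease, which takes off the displaced strand, cuts the junction and leaves hybrids largely intact. This choice matters most.

1. I will digest the DNA overnight at 37 °C with 5 U of TaKaRa enzyme in 100 µl. If I change supplier or DNA load, I will titrate around that dose for sharp edges with known peaks retained.
2. I will clean up with phenol-chloroform and sonicate to roughly 250 bp.
3. I will pull down with S9.6, build a single-stranded DNA library and sequence it.
4. I will call boundaries where read starts stack up on each strand, because sonication scatters additional ends at random.

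I need three controls. An aliquot pretreated with RNase H should lose its signal. Against a fresh restriction library, my peaks should keep their loci and strands, usually be shorter, and have far fewer edges within 5 bp of restriction sites. Finally, I will build a synthetic half R-loop, digest 10 ng with 20 U for ten minutes at 37 °C, then immunoprecipitate and sequence it. Reads should begin at its known junction.

Near-single-nucleotide accuracy has little support beyond one artificial substrate, and both genomic maps depend on the same antibody. I will report the promoter edges as population averages.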